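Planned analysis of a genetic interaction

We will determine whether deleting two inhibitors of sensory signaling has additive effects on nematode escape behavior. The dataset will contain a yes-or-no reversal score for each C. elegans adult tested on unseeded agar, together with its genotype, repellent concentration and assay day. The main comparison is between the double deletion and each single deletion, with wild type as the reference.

No interaction will be inferred from one waiting period, however carefully matched. RGS single mutants can shift from weak to exaggerated quinine avoidance around 30 minutes off food, while the double needs 45–60, so a delay can resemble suppression. Other genes may follow other schedules.

We will therefore score independent cohorts of every strain, wild type included, after 10, 30, 45 and 60 minutes. Within each concentration, we will subtract the same-time wild-type fraction, test for genotype-by-time interaction and compare complete trajectories, adding later cohorts wherever differences are still growing.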